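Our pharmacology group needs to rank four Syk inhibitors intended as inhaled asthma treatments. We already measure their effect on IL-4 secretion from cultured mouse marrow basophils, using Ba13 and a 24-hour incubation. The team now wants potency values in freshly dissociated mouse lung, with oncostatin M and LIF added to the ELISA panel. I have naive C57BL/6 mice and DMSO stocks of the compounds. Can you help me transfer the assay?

Change the trigger and the harvest time, or you may have no response to inhibit. Success with Ba13 in marrow cultures does not guarantee success in lung digests. There, 1 µg/mL can leave all three analytes at background, although the basophils express the transcript for its target, CD200R3. Use MAR-1, an antibody to FcεRIα, which evokes all three without IL-3 priming or IgE sensitization.

1. Prepare the cells by incubating perfused, chopped lungs at 37°C for 45 minutes in supplemented DMEM with 1.6 mg/mL collagenase IV plus 100 µg/mL DNase I. Disperse them through an 18-gauge needle at the half hour. Finish with a 70 µm strainer and red cell lysis.
2. Load 96-well plates with one million cells per well in DMEM with serum, for a final volume of 200 µL.
3. Run a plate without compounds first, comparing MAR-1 and Ba13 at 1 µg/mL with isotypes and medium. The Ba13 problem is thinly documented and results vary among labs, so you need your own check. Higher doses or immobilized Ba13 would also need piloting. Proceed once IL-4 clearly exceeds isotype.
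4. Preincubate fresh cells with your inhibitor dilutions at constant DMSO, then add MAR-1 at 1 µg/mL. Keep stimulated vehicle, isotype and unstimulated wells on every plate, and check viability.
5. Remove supernatants at 3 hours. Your current endpoint would raise the background and miss the transient LIF signal.
6. Calculate percent inhibition as 100 × (stimulated vehicle − compound) / (stimulated vehicle − isotype), and fit the concentration curves.
7. Use flow cytometry to count basophils and look for other FcεRIα-positive cells, particularly c-Kit-positive mast cells.

Describe the values as potencies in mixed lung cells unless you confirm the source by purifying or depleting basophils. Neutrophils transcribe oncostatin M too, and MAR-1 recognizes some Fcγ receptors. Your working marrow assay can stay as it is.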